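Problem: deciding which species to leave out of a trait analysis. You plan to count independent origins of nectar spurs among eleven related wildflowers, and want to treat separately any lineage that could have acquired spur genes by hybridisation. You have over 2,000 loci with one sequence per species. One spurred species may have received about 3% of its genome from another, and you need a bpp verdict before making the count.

The usual first move is to test those two species with one relative and flag the recipient if the Bayes factor is large. That can build an unstable verdict into your count. With one sequence per species, decisive evidence for a small contribution can emerge or disappear according to which species and which other exchanges are in the model. Although this is established only for a weak event in Drosophila coding sequences, plants need checking as well. Concordant triplets and summary tests do not clear the event, because the whole clade can still reject it.

Before counting origins, do the following.

1. Draw a random half of the loci, save the rest, and choose one set of priors for every fit.
2. Test the event with three species, about five, and all eleven. Give the all-species analysis priority in your computing budget, as each run may need several days.
3. Run each larger set twice, once including the other major exchanges and once omitting them. Leave the participating lineages in both times.
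4. Tabulate the Bayes factors. Values above 100 support the event, values no greater than 0.01 reject it, and others are inconclusive.
5. Where the table is contradictory or stays inconclusive, label the event unresolved. Where it is consistent, confirm with the saved loci and use that verdict, recognising that one bias could affect every fit.

The table shows whether the answer is sensitive to these choices. It does not diagnose why or single out the correct fit, and rival checks have not been compared with it.

To pursue an unresolved event, keep the recipient's closest relatives and try ancestral branches and an unsampled donor. Next, consider several phased plants per species, starting with the recipient. Success is not assured with either.

Flag the species as introgressed only if support persists throughout. If the event is unresolved, count spur origins both with and without that species and present both totals.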